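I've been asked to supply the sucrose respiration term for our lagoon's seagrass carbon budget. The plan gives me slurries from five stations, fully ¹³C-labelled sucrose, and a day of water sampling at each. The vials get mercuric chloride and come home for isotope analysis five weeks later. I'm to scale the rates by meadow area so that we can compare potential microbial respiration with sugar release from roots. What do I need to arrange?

Every excess ¹³C atom respired during incubation must have left the sucrose pool before I sampled. So sucrose loss sets a ceiling, and I need one. Supposedly well-poisoned water from these slurries sometimes shows signs of still metabolising, and I'd be multiplying any storage gain across the whole lagoon.

That means taking a −20 °C freezer. From every 5 ml, starting at zero, I'll immediately freeze 2 ml for GC–MS. I'll seal the rest in nitrogen-filled, gas-tight vials with 50 µl of saturated mercuric chloride, initialling each once dosed and mixed.

My ceiling is twelve times the decline in molar sucrose concentration. Staying below it won't clear a vial, since cells and by-products take carbon too. Others have worked this way, though without measuring the benefit over mercury by itself.

Beforehand, I'll poison live water, add label, and compare fresh with five-week vials, alongside poisoned sterile and unpoisoned controls. Failure means checking dosing and mixing, storing for less time and retesting.

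I'll list and omit vials whose above-background inorganic ¹³C breaks the ceiling beyond measurement error, then fit and scale the rest.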